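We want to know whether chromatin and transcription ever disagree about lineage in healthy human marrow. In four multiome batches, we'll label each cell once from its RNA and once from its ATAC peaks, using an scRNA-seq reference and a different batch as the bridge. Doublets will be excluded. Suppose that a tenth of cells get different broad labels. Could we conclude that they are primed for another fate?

You would be reading biology into a classifier's disagreements, when one of its inputs is a very incomplete record. Where most features are missed in each individual, some individuals resemble the wrong class by accident, and how many can depend on how the features are grouped.

Here the incomplete record is each cell's peak profile. Its errors would look just like your primed cells, so you would tend to overestimate priming.

Some of that discordance may be avoidable. In this tissue, bridged transfer can misclassify fewer cells from gene activity than from peaks, even though nothing about the bridge demands genes. The benefit of less sparse data probably exceeds the cost of losing enhancers.

Repeat the transfer with fragments summed over each gene body and 2 kb upstream, normalized identically in bridge and query. Rotate the bridge through all four batches and compare per-type disagreement for the two inputs. Discordance that vanishes can't be claimed as priming without separate evidence from the enhancers, which gene scores largely omit. Treat cells that stay discordant across inputs and bridges as candidates for a fate assay.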